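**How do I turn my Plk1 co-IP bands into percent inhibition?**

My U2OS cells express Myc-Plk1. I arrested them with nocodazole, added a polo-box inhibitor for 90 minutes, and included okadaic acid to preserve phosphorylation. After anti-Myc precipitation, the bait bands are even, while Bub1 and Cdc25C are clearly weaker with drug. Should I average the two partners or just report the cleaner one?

**Best answer**

Either option risks an overestimate. Bub1, and probably Cdc25C, need Cdk1 to create their docking sites. Plk1 helps activate Cdk1, which is the likely reason such partners can fall by a third to a half or more without being competed off. Your two additives don't guarantee protection.

1. Switch to PBIP1/CENP-U, whose docking site Plk1 makes itself. Your antibody and gel must distinguish the phosphorylated upper band.
2. Divide that band, minus background, by precipitated Myc-Plk1. Apparent percent inhibition is 100 × (1 − drug ratio/vehicle ratio).
3. Repeat with a bait mutated at a drug-contacting residue, after verifying resistance and phosphopeptide binding in vitro. PBIP1 should stay bound, and any losses are indirect or off-target. A binding-dead mutant won't tell you this.
4. Compare upper and lower PBIP1 bands in your inputs, especially wild type. If the upper one weakens, treat more briefly or use less drug.

Reports are mixed and the evidence is thin, so check whether Bub1 really leaves the resistant bait in your U2OS cells.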